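A clean DNA sequence from a lizard's blood parasite seems to show a single infection. Yet certain PCR primers designed for one parasite, Hepatozoon, preferentially copy a relative when both are present. The relative dominates the result, and Hepatozoon goes unrecorded. Any census taken after copying a mixture can overlook whichever member comes through worst.

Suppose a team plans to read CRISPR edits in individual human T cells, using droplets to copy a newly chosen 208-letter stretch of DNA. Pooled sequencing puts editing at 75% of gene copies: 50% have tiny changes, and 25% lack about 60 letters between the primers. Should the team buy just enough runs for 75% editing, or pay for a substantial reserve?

Here, too, copying comes before counting, and the gene's versions, like the two parasites, need not fare equally. One might expect shorter DNA to win. In this assay, however, the shortened versions can be the overlooked ones, probably because they yield too few reads per cell. The team could find too few edited cells and blame the editing.

Deletions longer than about 40 letters can be substantially undercounted in such short stretches, even with both primer sites intact. The evidence is limited, but it justifies the reserve. The team should budget for a reported rate near 50%, the tiny changes alone, then compare deletion sizes in a small droplet run with pooled sequencing of the same batch. Only if the long deletions appear in proportion should it count on 75%.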